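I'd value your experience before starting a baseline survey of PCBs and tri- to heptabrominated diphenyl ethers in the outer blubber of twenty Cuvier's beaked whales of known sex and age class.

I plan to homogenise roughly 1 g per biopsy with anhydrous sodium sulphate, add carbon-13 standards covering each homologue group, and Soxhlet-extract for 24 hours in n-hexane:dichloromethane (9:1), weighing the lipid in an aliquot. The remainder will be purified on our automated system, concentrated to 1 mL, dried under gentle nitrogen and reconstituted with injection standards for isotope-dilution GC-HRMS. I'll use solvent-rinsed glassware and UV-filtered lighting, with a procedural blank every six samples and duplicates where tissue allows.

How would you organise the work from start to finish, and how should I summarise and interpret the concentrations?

Taking extracts dry could lose some lighter PCBs, but your labelled standards go in before extraction and evaporate similarly, so the ratios hold. That leaves a sound method. I'd randomise sexes and ages across batches, then spike, extract, determine lipid, purify and measure, recording the aliquot fraction. Check recoveries, ion ratios and duplicates, and set detection limits from the blanks.

Adult males will probably run highest, since mothers offload to calves, though twenty animals allow only modest comparisons. Report congeners, summed PCBs and summed PBDEs in ng/g lipid, stating lipid percentage and non-detect handling. Medians and ranges by sex and age class are your outer-blubber baseline.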